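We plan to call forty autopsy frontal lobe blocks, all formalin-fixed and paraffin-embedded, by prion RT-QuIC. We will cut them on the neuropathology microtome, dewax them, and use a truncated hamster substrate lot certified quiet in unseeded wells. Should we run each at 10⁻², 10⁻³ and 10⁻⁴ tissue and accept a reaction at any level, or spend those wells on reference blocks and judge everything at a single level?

Unstable substrate is the usual fear, but your lot's certification makes that an unlikely problem.

I would look harder at a rule that lets any of several conditions declare a positive. Such a rule collects the false alarms from all of them, so it can be no more specific than the worst.

Your worst are likely to be 10⁻² and 10⁻³. Frozen brain inhibits when concentrated, but dewaxed brain amplifies, probably because the solvents remove inhibitors. Negatives can react there too, usually in a single well, and you could report prion disease in someone who never had it. Not every laboratory sees this. Microtome carry-over can cause false positives, but nobody knows whether it explains the disagreement.

Take your second option. Use one new blade to deface each block and another to sample it. Titrate strong and weak positives from 10⁻² to 10⁻⁸ alongside dozens of negatives, matched for processing and formic acid treatment. If a negative reacts, recut it with new blades before choosing your settings, since carry-over can survive a simple repeat and push you into diluting needlessly.

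Pick the dilution with the best separation, beginning with 10⁻⁴ tissue, which is 1:1,000 of a 10% homogenate. At that dilution alone, call a sample positive when at least two of four wells rise and its average maximum fluorescence exceeds the negatives' mean plus five standard deviations.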